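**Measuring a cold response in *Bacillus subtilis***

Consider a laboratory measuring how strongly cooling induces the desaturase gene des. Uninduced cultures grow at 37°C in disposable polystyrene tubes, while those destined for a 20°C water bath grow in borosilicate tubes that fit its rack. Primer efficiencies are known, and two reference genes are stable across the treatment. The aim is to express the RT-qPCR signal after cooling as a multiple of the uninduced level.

The baseline cultures grow in plastic and the cooled ones in glass, so two things differ between them. This can matter even when medium and temperature are well controlled. In *Rhodococcus equi*, some plastics raise vapA mRNA by tens of times at a temperature that normally keeps it low. A raised baseline makes strong induction look weak, and reference genes cannot correct it because the extra transcript is real.

The evidence for this behavior is narrow and does not establish an effect on des. Treat the vessel as a variable to test, as follows.

1. Specify glass for starters, uninduced references and cooled cultures. An instruction to use a "sterile tube" leaves the material to chance.
2. Prepare three independent starters and dilute them to the same density in one batch of medium.
3. From each, inoculate glass tubes for both treatments, plus polystyrene tubes from every lot in use to be kept at 37°C. Match fill and shaking. This comparison at the uninduced temperature is the decisive one.
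4. Use a pilot growth curve to sample at the same growth phase. Check pH and stabilize RNA at once. A brief spin in plastic is reasonable, but live cells should not wait in it.
5. For each gene, calculate Q = A^(Cq of uninduced glass culture − Cq of test culture), where A is the measured amplification factor per cycle. Divide the Q for des by the geometric mean Q of the reference genes.
6. Accept a plastic lot only if its uninduced cultures agree with glass within replicate variation, and record its number.

Report the cold response from the cultures grown in glass. If the polystyrene passes, that lot is suitable for later baselines. Each new lot needs its own check, since tubes sold under one catalog number can behave differently.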